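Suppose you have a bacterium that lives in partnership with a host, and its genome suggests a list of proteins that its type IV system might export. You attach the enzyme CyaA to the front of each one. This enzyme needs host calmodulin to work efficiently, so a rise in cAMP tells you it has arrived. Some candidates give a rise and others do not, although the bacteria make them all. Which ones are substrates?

You cannot yet answer for the silent ones. Putting the enzyme in front seems safe, because type IV signals are typically at the tail. Yet some substrates get across efficiently only when the enzyme is on the tail. Perhaps the reporter hides a signal, or upsets folding or chaperone binding. Whatever the cause, the cell can be full of intact fusion that it cannot deliver, and more replicates will simply repeat the failure.

Could you move the enzyme to the tail for everything? That would risk losing other substrates, since even proteins with a common domain can have opposite preferences.

So give every candidate two constructs, one with CyaA at each end, under identical expression control. Confirm that both are made, and compare each in wild type and a secretion mutant, using uninfected and reporter-only samples as your baseline. One reproducible, secretion-dependent rise is enough. One negative settles nothing. When both fail and the controls work, say "not detected" and state what you tested and when. We have too few examples to say how often placement matters, so you find out by testing both.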